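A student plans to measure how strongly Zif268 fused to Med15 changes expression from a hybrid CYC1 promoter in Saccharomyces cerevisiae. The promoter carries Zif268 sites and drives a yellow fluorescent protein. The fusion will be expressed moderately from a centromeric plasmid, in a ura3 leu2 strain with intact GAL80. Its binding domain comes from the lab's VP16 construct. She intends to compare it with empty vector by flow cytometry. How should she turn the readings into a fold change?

Begin with what a reading contains. A cell's fluorescence is its own background plus the light from reporter protein. In steady growth, the amount of a stable reporter is roughly its production rate divided by the rate at which growth dilutes it. The mean reading is therefore F = B + cP/g, where B is background, c is an instrument factor, P is production and g is growth rate.

Subtracting B and dividing one strain by another cancels c. The result reflects the ratio of production rates provided that the strains grow alike, so ask whether this fusion should disturb growth.

Zif268 can cripple this yeast when it carries Tup1 or the Sin3 C-terminus, and such repressors belong on TetR. Its fusions to the activators Med3 and Med15 can also slow growth in gal80 deletion strains. Here the partner is an activator and GAL80 is intact, a combination that works without noticeably slowing growth. Thus g cancels too, and the ordinary comparison holds.

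1. Transform the reporter strain with the fusion plasmid and with empty vector. Include a strain without the fluorescent protein to measure B.

2. Pick several independent colonies of each and grow them to mid-log phase in the same selective medium.

3. Record all samples with identical cytometer settings, gating on single cells.

4. Calculate fold activation as (F with fusion − B) / (F with empty vector − B). Both reporter strains must carry the same hybrid promoter. If the denominator is barely above zero, report the background-subtracted signals, since the ratio will be unstable.

5. Inspect the histograms to see whether the whole population shifts, and report the spread among transformants.

She should keep Zif268–Med15 and run the measurement as planned.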